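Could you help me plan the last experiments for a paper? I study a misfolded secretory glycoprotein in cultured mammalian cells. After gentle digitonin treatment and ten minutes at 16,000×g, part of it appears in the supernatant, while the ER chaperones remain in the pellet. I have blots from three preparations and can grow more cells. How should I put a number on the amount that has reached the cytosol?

Small transport vesicles remain suspended at 16,000×g, even when ER chaperones pellet completely. Their cargo has never crossed back through a membrane, so your present band is a ceiling on the free protein extracted.

Prepare fresh extract, saving the pellet and some supernatant. Then make the decisive addition: spin the rest for 30 minutes at 100,000×g and 4°C. The cleared liquid should retain Hsp90 but have no PDI, BiP or ERGIC-53, which tracks vesicles.

Next, expose both supernatants to trypsin (0.3 mg/ml, one hour, 4°C), with and without Triton X-100. Free protein is digested in either tube, whereas vesicle cargo is digested only with detergent.

After scaling to the same number of cells, report cleared supernatant / (cleared supernatant + both pellets). This counts soluble protein only.

Do not borrow a correction factor. Vesicles may supply a small part of the band or all of it, and the evidence is qualitative and from one cell line. Finally, look for glycan addition and removal to establish that the free protein came from the ER.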